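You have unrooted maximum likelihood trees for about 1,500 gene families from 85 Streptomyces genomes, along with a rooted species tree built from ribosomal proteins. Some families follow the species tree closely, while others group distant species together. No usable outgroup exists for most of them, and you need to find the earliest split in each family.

Most people first try duplication-transfer-loss parsimony with default loss/duplication/transfer costs of 1/2/3, or make transfers cheaper because they are common. Use 1/2/5 instead, which places roots better even when transfer is frequent. Tuning cannot rescue every family, however. Tree errors displace reconciliation roots, and heavy transfer drives them toward the tips.

1. Root everything by minimal ancestor deviation (MAD), which is little affected by either problem. It minimizes the root mean square of 2d(a,i)/d(i,j) − 1 over leaf pairs i and j, where a is their ancestor under the candidate root and d is path length.
2. Reconcile these trees with the species tree, and divide transfers by leaves.
3. Reroot by parsimony at 1/2/5 only up to roughly 0.05 transfers per leaf, or 0.1 for nearly error-free trees. Keep MAD elsewhere.

To check, divide the smaller root clade's leaf count by the larger's. Widespread families should resemble the species tree, provided transfers rarely cross its deepest split. This evidence is indirect, and MAD itself weakens when lineages evolve at very different rates.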